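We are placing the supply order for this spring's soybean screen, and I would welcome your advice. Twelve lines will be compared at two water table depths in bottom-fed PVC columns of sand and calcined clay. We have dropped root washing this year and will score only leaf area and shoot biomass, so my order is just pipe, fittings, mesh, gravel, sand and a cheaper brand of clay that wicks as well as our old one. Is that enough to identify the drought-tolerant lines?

Add enough polyethylene tubing to line every column, and hold off on the bulk clay order until you have grown soybean to maturity in a sample.

The tubing matters even without root washing. In columns like yours, unlined pipe can give short root systems and stunted shoots, including in the wet treatment. Your tolerance scores would then rest on a faulty baseline. Run the tubing down each rooting pipe before filling, and keep its lower end open so the mix sits on the mesh. Treat border columns the same way so they provide normal shade.

This advice rests on one soybean system, and I cannot tell you the mechanism or how much growth you would lose. To find out whether you can do without tubing, replicate lined and bare columns and measure both biomass and rooting depth.

As for the cheaper brand, equal wicking says nothing about plant health. Watch the test plants for dead patches on leaves and for death before maturity. If there is no time for that before spring, buy a product you already know carries healthy plants through.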